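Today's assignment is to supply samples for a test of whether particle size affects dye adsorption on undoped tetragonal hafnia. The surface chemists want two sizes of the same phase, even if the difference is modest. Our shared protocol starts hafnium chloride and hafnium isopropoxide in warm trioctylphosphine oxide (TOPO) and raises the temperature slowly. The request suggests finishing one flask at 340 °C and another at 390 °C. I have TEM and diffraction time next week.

Their comparison only works if both samples really are tetragonal. With our protocol, both flasks would take the same slow route to 340 °C, and that route produces monoclinic rods, probably because crystals start growing along one axis on the way. I would be handing over the wrong surface.

So I will use their two temperatures as addition temperatures. Each flask gets 10 g of degassed TOPO under argon, one heated to 340 °C and the other to 390 °C. Only then does each receive its dry blend of 2 mmol chloride and 2 mmol isopropoxide, in one go. I need rapid stirring, counterflowing argon, and a shield in the hood. I will try two hours for both, then cool to about 80 °C for acetone washing.

Both should give tetragonal dots, with the hotter batch smaller by roughly half a nanometer. That gap is slight, so I will size a few hundred particles from each at low electron dose. I will check diffraction after washing and again if they strip the ligands, since the phase might not survive that.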